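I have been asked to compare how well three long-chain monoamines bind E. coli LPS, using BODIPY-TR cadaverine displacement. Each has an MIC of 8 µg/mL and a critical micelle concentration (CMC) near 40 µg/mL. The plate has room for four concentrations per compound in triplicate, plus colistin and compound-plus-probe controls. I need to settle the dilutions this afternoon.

My instinct is that one charge means weak binding, so I should spread out to 128 µg/mL. But these are surfactants. They can release plenty of probe at a quarter of the MIC, and the signal can fall from about twice the MIC, probably because the probe quenches itself in mixed amphiphile–LPS micelles. High doses could reverse my ranking.

Would 32 µg/mL be safe, being below the CMC? No, the fall can start near half the CMC. My compound-plus-probe wells could miss it too, since they lack LPS.

I will use 1, 2, 4 and 8 µg/mL. That window rests on little evidence, so first I will titrate one compound to 32 µg/mL with LPS, under identical conditions, to locate the peak.

I will calculate 100 × (F − F0)/(Fref − F0), where F is the sample, F0 is LPS plus probe, and Fref follows addition of 60 µg/mL colistin. Points that decline beyond replicate error get reported but not fitted. Then I will rank on the rising portions at matched molar concentrations.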